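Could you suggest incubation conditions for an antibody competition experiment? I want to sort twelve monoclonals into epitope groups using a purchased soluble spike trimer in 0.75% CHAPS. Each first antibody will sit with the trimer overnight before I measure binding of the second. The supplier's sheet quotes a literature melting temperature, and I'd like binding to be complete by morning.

Most people would choose 37 °C, provided the quoted value is higher. However, one scaffolded ancestral SARS-CoV-2 receptor-binding domain, reported to melt around 49 °C, melts around 37 °C in 0.75% CHAPS, for reasons still unsettled. Your spike may behave differently, and detergent findings vary between laboratories, so test it. Follow tryptophan fluorescence from 20 to 95 °C on one lot, with and without CHAPS, side by side. Find where the CHAPS sample's first transition begins, and set your overnight incubation several degrees below that.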